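Dialysis is supposed to clear small molecules from an enzyme, so that one can ask what it needs. Yet a shortened DNA-unwinding enzyme can emerge from an overnight dialysis still working without added ATP. It probably retains bound nucleotide, since further dialysis exposes the requirement.

T cell assays have a related difficulty. Dendritic cells fed a self protein should stimulate more strongly than unfed ones, but the unfed cells can already be potent, probably because they display their own copy. Weaker presenting cells may give quieter baselines. Both comparisons seem to undervalue an input because the control has a private supply.

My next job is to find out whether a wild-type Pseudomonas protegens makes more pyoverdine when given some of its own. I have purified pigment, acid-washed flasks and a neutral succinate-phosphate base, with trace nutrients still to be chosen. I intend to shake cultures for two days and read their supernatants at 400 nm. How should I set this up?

Once again, leaving something out won't ensure its absence. If undosed cells secrete pyoverdine freely, I'll be comparing two exposed cultures and could miss induction. I might even report inhibition, because the supplement delivers iron. Cleaning the inoculum, the equivalent of more dialysis, won't stop new synthesis. As with the dendritic cells, I need a living control that stays quiet.

The useful fact, which no analogy would have given me, is that the iron salt matters. Fresh 2 µM ferrous sulfate keeps one P. putida strain repressed for two aerated days without a chelator, whereas equal ferric chloride induces it. I can only suspect this of P. protegens, so I'll run both.

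I'll add 0, 1, 3 or 10 µM pyoverdine first, so that it can bind iron before precipitation, then 2 mL per litre of fresh, filtered 1 mM iron stock. Provided the ferrous controls grow with hardly any pigment, I'll judge induction against them, after subtracting each dose.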